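One night in rich broth can restore a full-length protein to yeast engineered to make it as two overlapping fragments. Recombination probably repairs the gene, and repaired cells outpace their struggling neighbours, so the defect looks mild. Any costly alteration gives an advantage to cells that find a way around it.

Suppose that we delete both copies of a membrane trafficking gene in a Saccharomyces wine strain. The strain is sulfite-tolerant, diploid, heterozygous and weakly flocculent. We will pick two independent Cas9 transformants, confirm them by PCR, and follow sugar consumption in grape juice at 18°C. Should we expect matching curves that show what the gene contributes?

Colony recovery offers the same opportunity as that overnight culture. A deleted gene can't be rebuilt, however, so any escape would lie elsewhere in the genome. In Candida albicans, independent nulls can all carry chromosome-scale loss of heterozygosity, possibly because it keeps them alive. For wine yeast this is only a suspicion, but the curves could match without showing either that the parent can spare the gene or that the deletion alters fermentation.

1. Sequence both nulls, their immediate parent and control edits made by the same method.
2. Find runs where parental allele fractions of 0.5 become 0 or 1, even at normal depth, and compare them with the controls.
3. If both nulls have large tracts, report viability only in that background.
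4. Ferment each affected null beside its own add-back before assigning a function.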